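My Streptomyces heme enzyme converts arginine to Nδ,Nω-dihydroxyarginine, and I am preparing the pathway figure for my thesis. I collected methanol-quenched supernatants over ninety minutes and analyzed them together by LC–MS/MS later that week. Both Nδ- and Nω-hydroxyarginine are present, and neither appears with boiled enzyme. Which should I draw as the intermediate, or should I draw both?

Monohydroxy peaks can arise on the way to dihydroxyarginine or afterward, when it loses a hydroxyl without enzyme. Your boiled control never made that product, so it cannot distinguish these origins.

Before drawing either arrow, analyze a new protein-free supernatant immediately, tracking each isomer against an internal standard. Reanalyze it after hours, a day and a week at room temperature. An isomer that increases as dihydroxyarginine disappears has a nonenzymatic source. Evidence on the rate is sparse, so check whether the decay you see could explain your fresh sample.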